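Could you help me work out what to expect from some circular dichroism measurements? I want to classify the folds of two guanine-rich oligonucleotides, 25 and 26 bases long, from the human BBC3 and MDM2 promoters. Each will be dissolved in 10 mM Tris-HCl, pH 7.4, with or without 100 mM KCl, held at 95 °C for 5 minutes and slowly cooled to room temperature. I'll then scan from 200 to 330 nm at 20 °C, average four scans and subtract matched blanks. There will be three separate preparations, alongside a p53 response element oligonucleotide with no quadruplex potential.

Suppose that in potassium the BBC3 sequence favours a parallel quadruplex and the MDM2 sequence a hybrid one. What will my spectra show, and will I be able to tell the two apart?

CD in this region responds mainly to how bases stack. Parallel quadruplexes stack their guanine tetrads with the same polarity, while hybrids also contain reversed steps, which add a band near 290 nm.

A transient fold could mislead you if it made up a substantial share of the sample. However, slow cooling in 100 mM potassium gives strands this short a good opportunity to settle, so that is unlikely to change the classification. Agreement between the first and last scans would be further reassurance.

Other structures can give overlapping signals. Without any quadruplex, you would still see a trough near 245 nm and a positive band around 260 to 280 nm, but these would usually be weaker and change little with potassium, which your controls will reveal. A mixture of parallel and antiparallel molecules can also resemble a hybrid. That limits claims of a single MDM2 structure, but would not make it look purely parallel.

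You should be able to tell them apart. In potassium, BBC3 should show a strong positive band near 260 to 265 nm and a trough near 240 nm. MDM2 should show a maximum near 290 nm, a shoulder or second peak around 265 to 270 nm, and a trough near 240 nm. Without KCl, expect weaker or shifted bands, possibly with some residual folding, while the response element should barely change. Compare the 290 nm signal relative to that at 263 nm, and disregard the region below roughly 210 nm, where chloride and Tris absorb.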